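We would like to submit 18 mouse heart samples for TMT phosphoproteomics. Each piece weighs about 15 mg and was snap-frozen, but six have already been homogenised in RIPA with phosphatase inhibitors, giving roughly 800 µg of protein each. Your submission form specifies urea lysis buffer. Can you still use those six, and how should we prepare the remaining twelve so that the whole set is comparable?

Those six should be usable, provided the RIPA detergents are removed before digestion, and 800 µg comfortably covers the usual 100 to 200 µg per TMT channel. Confirm with the facility before preparing the rest, as they will need to agree to the buffer and cleanup.

For comparability, I'd homogenise the remaining twelve exactly like the first six, using the same RIPA recipe, inhibitors, buffer-to-tissue ratio and clearing spin. RIPA and urea extract heart proteins differently, especially myofilaments, and cleanup won't undo that. Keep the tissue frozen until it meets cold buffer, quantify by BCA, and store aliquots at −80°C with matched freeze-thaw cycles.

All 18 should then go through the same cleanup together, using SP3, S-Trap or methanol/chloroform precipitation. Precipitated protein can be redissolved in the facility's urea buffer. The set fits one TMTpro 18-plex, and it's worth reserving some labelled peptide before enrichment to correct for protein abundance.

Send the full buffer recipe and a sample sheet showing group and preparation date. If the six all belong to one experimental group, flag that now, because batch and biology will be confounded. In that case, the best option is to prepare all 18 together in urea, if you have spare tissue from those six hearts.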